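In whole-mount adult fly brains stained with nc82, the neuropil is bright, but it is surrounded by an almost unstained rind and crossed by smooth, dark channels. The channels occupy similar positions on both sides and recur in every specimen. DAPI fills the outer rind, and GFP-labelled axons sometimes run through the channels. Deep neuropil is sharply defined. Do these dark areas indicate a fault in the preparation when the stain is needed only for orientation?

No, that is normal anatomy, and the preparation is fine for orientation. nc82 recognises Bruchpilot at presynaptic active zones, so areas with few synapses stay dark:

1. The rind is the cell body layer, which is why DAPI fills it.
2. The channels are mainly axon tracts and commissures, which explains their symmetry and the GFP-labelled axons inside them. Some may carry tracheae.

Sharp deep neuropil shows that the antibody penetrated well. Poor penetration would give a bright surface fading towards the centre, while tears would be irregular and vary between specimens.

Keep your protocol and use the channels as landmarks. Comparing your stacks with the templates on Virtual Fly Brain will help you name them, and anti-Neuroglian (BP104) will label the tracts if you ever need to see them directly.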